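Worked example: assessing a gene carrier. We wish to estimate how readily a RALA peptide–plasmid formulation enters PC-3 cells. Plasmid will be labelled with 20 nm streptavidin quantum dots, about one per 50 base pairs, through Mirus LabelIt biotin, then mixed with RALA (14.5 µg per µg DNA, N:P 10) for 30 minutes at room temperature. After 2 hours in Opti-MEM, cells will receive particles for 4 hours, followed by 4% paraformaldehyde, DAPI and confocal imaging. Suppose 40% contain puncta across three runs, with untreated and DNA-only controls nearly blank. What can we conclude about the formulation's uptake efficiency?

RALA's arginines bind DNA phosphates, condensing the plasmid into particles whose size and charge govern uptake. A label reports faithfully only if it leaves that assembly largely unchanged. Here, 50 base pairs span about 17 nm, so 20 nm dots would crowd the entire plasmid. A 5 kb plasmid would carry about 100 rigid, protein-coated spheres, far outweighing the DNA and preventing normal condensation. The blank controls cannot test for this.

The 40% therefore describes cell association of a RALA–quantum dot–DNA assembly, and the real formulation's uptake could be higher or lower. Repeat with a sparse small dye such as Cy3, checking that size and zeta potential match unlabelled particles.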